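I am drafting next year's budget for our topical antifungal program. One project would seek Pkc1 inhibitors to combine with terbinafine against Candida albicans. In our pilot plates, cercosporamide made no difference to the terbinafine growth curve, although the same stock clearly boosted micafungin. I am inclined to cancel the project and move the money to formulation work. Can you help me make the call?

Postpone the decision until you have tried staurosporine. Your micafungin control establishes activity, but compatibility needs checking for each drug. Cercosporamide can fail with terbinafine even when Pkc1 matters, and it reportedly lets hypersensitive mutants withstand the drug. That evidence is slim, so test for rescue if you have such a mutant.

Redo the pilot using the highest staurosporine dose that alone allows about 90% growth, normalizing each curve to its own terbinafine-free control. If less terbinafine now achieves 80% inhibition, fund genetic confirmation first, since staurosporine also inhibits other kinases.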